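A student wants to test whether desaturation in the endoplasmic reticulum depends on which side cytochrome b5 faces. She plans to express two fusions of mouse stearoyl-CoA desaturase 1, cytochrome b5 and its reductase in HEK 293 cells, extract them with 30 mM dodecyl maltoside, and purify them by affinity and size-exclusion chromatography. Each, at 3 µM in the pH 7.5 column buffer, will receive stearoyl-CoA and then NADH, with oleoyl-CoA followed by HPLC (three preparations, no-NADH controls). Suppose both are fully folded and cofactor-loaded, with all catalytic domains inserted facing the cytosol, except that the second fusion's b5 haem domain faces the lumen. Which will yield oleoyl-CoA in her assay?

The prediction in an intact endoplasmic reticulum is clear. Electrons pass from NADH to the reductase flavin, then to the b5 haem, and finally to the desaturase's diiron centre. The haem domain must dock with both partners on the cytosolic face, so placing it in the lumen should break the chain.

The difficulty is that her extraction removes the barrier she wants to test. Dodecyl maltoside at 30 mM dissolves the membrane, leaving protein-detergent particles in one continuous solution, with no lumen or cytosol. A contact forbidden by the bilayer can then become productive.

Could the second fusion keep its inverted arrangement anyway? It might, if its transmembrane helices remain packed together and the tethers are too short for the haem domain to reach around the micelle. But that would only block transfer within one molecule. Its haem domain is still exposed and can meet the reductase and desaturase of other particles. At 3 µM, collisions are frequent, and these proteins naturally exchange electrons through transient encounters. That route may be slower than tethered transfer, but it would have to be almost negligible to leave no product by HPLC. Given folded, cofactor-loaded proteins, I would not expect that. Detergent may also limit total turnover, but it should affect both constructs.

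I expect both fusions to yield oleoyl-CoA in an NADH-dependent manner, with the second possibly slower. That would not show that sidedness is irrelevant in the cell, and a rate difference could simply reflect linker geometry. To test her question, she should use sealed microsomes, confirm orientation by protease protection, and supply NADH and labelled stearoyl-CoA from outside. She will need to remove or account for endogenous b5 and desaturase, since cytosol-facing host b5 could rescue the second fusion. Under those conditions, only the first should be substantially active, and adding detergent should restore activity to the second.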